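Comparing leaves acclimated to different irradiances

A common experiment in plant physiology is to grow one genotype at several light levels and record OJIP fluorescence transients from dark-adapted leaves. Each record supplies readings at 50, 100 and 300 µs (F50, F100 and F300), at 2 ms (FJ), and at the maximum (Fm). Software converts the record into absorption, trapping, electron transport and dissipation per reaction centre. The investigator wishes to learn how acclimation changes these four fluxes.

A ranking taken straight from the software may put the treatments in the wrong order. Its equations treat photosystem II units as isolated, whereas connected units share excitation and show a slower initial fluorescence rise. Because growth light can alter connectivity, the resulting underestimate is unequal and can shift a treatment ratio by something like a quarter.

For every trace, calculate the following quantities.

- The relative J level is VJ = (FJ − F50)/(Fm − F50).
- The observed early rise is W = (F100 − F50)/(FJ − F50).
- The rise expected of isolated units is WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
- The curvature constant is C = (WE − W)/[VJ × W × (1 − WE)].

Multiply that trace's four fluxes, computed with F50 as origin, by 1 + C. Test and present both sets. Similar C values across treatments merely rescale the results, but an effect that disappears or changes sign must be described as dependent on the connectivity model.

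Reliable readings at 50–100 µs are essential. Since the cause of the curvature remains debated, compare both sets with chlorophyll content and CO₂ gain per absorbed photon.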